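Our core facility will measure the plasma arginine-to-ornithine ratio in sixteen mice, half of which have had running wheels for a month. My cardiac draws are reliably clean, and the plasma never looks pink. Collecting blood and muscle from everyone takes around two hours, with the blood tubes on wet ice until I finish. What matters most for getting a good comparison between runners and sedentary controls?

Spin each tube the moment you fill it, then pull off the plasma and quick-freeze it for −80°C storage. Keep a centrifuge within reach and let someone else take the muscle.

Pale plasma and ice don't prove preservation. Within your two hours, arginine can sink below 20 µM while ornithine climbs past 150 µM, most likely through arginase activity. That would invert your ratio regardless of exercise. This is a preliminary finding of unknown frequency, which you can check by splitting several draws and spinning half now and half after the wait.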